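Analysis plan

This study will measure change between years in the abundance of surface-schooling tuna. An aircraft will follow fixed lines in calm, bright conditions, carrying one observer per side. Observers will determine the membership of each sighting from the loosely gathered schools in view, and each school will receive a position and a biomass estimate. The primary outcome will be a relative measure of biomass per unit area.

The conventional first move is to fit a detection function to sighting distances. However, tuna sightings can become less frequent and larger with distance without any fall in total schools or biomass, making that correction potentially spurious. We will therefore first plot both totals in equal-width distance bands, with transect-bootstrap intervals. If they decline, we will shorten the range or model detection. If an important decline is excluded, our initial working index will be a strip transect over the flat range, calculated as recorded biomass divided by strip area.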